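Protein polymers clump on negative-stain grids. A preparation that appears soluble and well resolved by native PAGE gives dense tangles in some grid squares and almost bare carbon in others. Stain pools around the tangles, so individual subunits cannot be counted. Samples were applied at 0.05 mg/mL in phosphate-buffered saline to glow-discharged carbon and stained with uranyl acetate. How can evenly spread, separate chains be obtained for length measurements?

The likeliest cause is the PBS, because phosphate precipitates uranyl ions and salt worsens clumping as the grid dries. Exchange or dilute the sample into 10 to 20 mM HEPES or Tris, pH 7.4, with about 50 mM NaCl. Apply 3 to 4 µL for 30 to 60 seconds, blot from the edge, and touch the grid quickly to two or three drops of water, then two drops of freshly filtered 2% uranyl acetate. Leave it on the last for 20 to 30 seconds and blot to a thin film, never letting it dry between steps.

Uneven wetting comes next, and would explain the bare squares. The drop should spread immediately. If it beads, glow discharge fresh grids for 30 to 60 seconds at about 15 to 25 mA and use them within 20 minutes.

The chains may also be crowded or tangled before they land. Spin for five minutes at about 10,000 g, then try 0.005, 0.01 and 0.02 mg/mL, mixing gently to avoid breakage. Check the wells of the native gel too, since large tangles never enter it.

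To separate these causes in one session, prepare a PBS-only grid, the original sample with water washes, and the exchanged dilution series. Deposits on the blank or rescue by washing implicate phosphate, while patchy stain in every condition suggests the carbon. Tangles that merely become rarer on dilution probably existed in solution, which dynamic light scattering can check.

If clumping persists, the acidic stain may be aggregating the protein, so try 2% ammonium molybdate or methylamine tungstate near pH 7, accepting lower contrast. Fresh size-exclusion fractions also tend to spread well. If the chains separate but their subunits remain indistinct, fresh 0.75% uranyl formate gives a finer grain.

For the measurements, image at preset positions across several squares and trace a few hundred chains with both ends visible. Record how many you exclude, since rejecting overlaps biases against long chains, as can spinning and fractionation.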